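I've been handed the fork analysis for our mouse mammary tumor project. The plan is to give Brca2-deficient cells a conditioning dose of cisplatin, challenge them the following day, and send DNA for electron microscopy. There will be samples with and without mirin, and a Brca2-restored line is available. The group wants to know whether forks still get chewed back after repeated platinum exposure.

It would be tempting to answer yes as soon as mirin lifts the reversed-fork count. But in pre-dosed human BRCA1-null ovarian cancer cells, mirin lifts that count while fibers show no degradation, and it cuts the share of visibly gapped forks by over half. Our mouse cells could behave similarly, so I need to check before booking extra microscope time.

Fibers come first, on our exact dosing schedule, with and without mirin. I'll label with 20 μM IdU for 20 minutes, then 200 μM CldU during a 1-hour challenge, and measure IdU tracts on at least 150–200 two-color fibers per condition. In the micrographs, I'll also count single-stranded gaps on the daughter arms, leaving out the junction.

If tracts hold their length, I'll try scoring reversal with and without mirin in the restored line, both conditioned and unconditioned. Low reversal that rises would show that mirin can boost the count even where fork protection works. High reversal that stays put wouldn't settle anything.

I'll tell the group "degraded" only if tracts shorten and mirin prevents it. Otherwise, any rescue goes down as mirin-sensitive reversal.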